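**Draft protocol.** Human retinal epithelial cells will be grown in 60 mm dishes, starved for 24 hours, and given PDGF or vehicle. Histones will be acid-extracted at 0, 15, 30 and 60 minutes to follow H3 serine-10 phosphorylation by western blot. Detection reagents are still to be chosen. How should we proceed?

**Comments.** Any antibody will be reading a short stretch of a heavily modified protein, and a site altered by its surroundings can escape detection. Nerve terminals that retain alpha-synuclein can likewise look vacant, possibly because aggregation conceals one antibody's target.

Here, dimethylated lysine 9 blocks many H3S10ph antibodies, which can consequently miss the entire EGF response in fibroblasts. The dual mark can rise in retinal cells too, so suspect an underestimate. That remains unproven here, and other labs' results are mixed, so check directly:

1. Make anti-H3K9me2S10ph the main probe.
2. Test it on 0.5 and 1 µg spots of unmodified, K9me2, S10ph and dual-mark peptides. Only the last should react.
3. Confirm matching cell cycle profiles, since mitotic cells are rich in this mark.
4. Blot conventional H3S10ph and total H3 in parallel, and plot each normalized mark separately.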